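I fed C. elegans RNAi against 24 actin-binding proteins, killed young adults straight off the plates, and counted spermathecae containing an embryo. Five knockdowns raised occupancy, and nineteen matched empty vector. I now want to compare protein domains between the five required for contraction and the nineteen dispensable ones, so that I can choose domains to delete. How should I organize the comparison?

First establish which of the nineteen belong in your dispensable group. A knockdown can have normal occupancy in crawling worms yet fail most transits under immobilization, possibly because body movement helps expel embryos. Such genes would distort your domain comparison, and larger counts would not reliably reveal them.

1. Advance the five hits, and film the nineteen, starting with paralogs and partners of hits.
2. Immobilize live young adults on 5% agarose with 0.05 µm polystyrene beads. Record the first ovulation at one frame per second until exit or for 30 minutes.
3. Begin with five animals per gene, extending to ten or more after any abnormality.
4. Count unfinished transits as failures. Compare failures by Fisher's exact test, and compare timings, against identically mounted controls, which should almost always succeed.
5. Compare domains using only genes normal in both assays as negatives, allowing for incomplete knockdown. Leave unfilmed genes unresolved.

Evidence for such misses is thin, and mounting sensitivity could explain them, so label new hits as defective under immobilization.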